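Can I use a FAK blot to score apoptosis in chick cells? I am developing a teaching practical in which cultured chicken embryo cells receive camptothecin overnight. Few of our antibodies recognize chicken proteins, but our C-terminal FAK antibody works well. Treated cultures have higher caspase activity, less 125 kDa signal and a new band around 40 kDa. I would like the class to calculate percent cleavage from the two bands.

That calculation assumes one band becomes the other. Chickens also make FRNK, a separately transcribed protein of about 40 kDa matching FAK's C terminus. In some mammalian cells, DNA damage induces it while FAK independently disappears, even with caspases active. Your cultures need checking for this.

Eliminate full-length FAK by targeting an upstream exon, sparing FRNK's transcription unit, and repeat the treatment. A band that still appears is no fragment. Support this with a verified caspase block and FRNK-specific RT-PCR. Until then, have students score apoptosis with your caspase assay.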